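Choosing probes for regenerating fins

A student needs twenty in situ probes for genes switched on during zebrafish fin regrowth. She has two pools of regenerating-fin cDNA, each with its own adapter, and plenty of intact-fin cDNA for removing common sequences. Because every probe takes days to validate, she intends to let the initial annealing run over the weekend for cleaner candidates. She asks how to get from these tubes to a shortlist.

Pair the long first hybridization with a rise in polyethylene glycol (PEG) from 5% to 15% for the second. Otherwise there may be no clones to choose from.

In suppression subtractive hybridization, amplifiable molecules arise when leftover single strands from the two pools meet. After a weekend, annealing has almost stopped, and pooling in the same buffer does nothing to revive it. Beyond roughly 18 hours, the expected small, clean library can turn out to be undetectable. Added PEG crowds the strands enough to resume pairing.

The student should anneal each pool with excess intact-fin cDNA for about 45 hours at 68 °C, then combine them without remelting. For 10 µl at 5% PEG, she adds 4 µl of 40% stock. After another 24 hours she dilutes, fills in the ends and performs nested suppression PCR.

The time limit is uncertain for fin cDNA, so she should confirm that product forms, then check by quantitative PCR that a known regeneration transcript has risen relative to shared ones. She can then clone and shortlist inserts confirmed to differ between the original samples.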